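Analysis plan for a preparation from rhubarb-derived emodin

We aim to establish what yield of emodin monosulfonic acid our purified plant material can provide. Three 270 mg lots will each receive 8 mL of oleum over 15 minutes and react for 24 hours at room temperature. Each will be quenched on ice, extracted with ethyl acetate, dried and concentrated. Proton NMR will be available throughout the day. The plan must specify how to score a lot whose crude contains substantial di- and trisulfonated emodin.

No lot will be scored from its initial spectrum. In worked-up emodin/oleum crude, the di- and trisulfonated compounds convert to a single monosulfonic acid in about three hours in acetonitrile/hexane at room temperature. Counting them as losses would understate the available yield.

Every mixed lot will therefore be stirred under those conditions, with spectra at zero, one and three hours. Stirring will continue if conversion is incomplete and will end early if unsulfonated emodin emerges.

To quantify the change, we will compare two equal weighed portions against an internal standard. One will be measured fresh, and the other after the stir and complete evaporation without heating. A gain in monosulfonic acid as the other signals disappear will count as conversion. Disappearance alone will prompt a search for precipitate or decomposition.

Identity will be confirmed by mass spectrometry and by carbon and two-dimensional NMR. Each lot will be scored on its isolated yield after stirring and silica chromatography in 10:1 ethyl acetate/ethanol, corrected for sampling, against an expectation of roughly three quarters.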